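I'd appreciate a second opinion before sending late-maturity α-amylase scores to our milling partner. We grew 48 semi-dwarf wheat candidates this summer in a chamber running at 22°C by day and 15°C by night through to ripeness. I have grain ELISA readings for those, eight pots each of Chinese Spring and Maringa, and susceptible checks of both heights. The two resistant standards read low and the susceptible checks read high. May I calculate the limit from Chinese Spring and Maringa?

Yes, both are suitable for this run. What decides it is the temperature history: your chamber stayed on one cool regime throughout, so the season outside is irrelevant.

I would answer differently had the plants grown warm and then been cool-shocked. That sequence can induce the enzyme in tall standards with 7B (LMA-1) resistance, giving a limit that lets susceptible candidates through. You would then use lines such as Hartog and Janz, confirming each time that they stayed low. Not every laboratory sees this, so test your standards with and without a shock if you ever adopt one.

For the present data, take the log optical density of each of the sixteen resistant pots and set the limit at their mean plus three standard deviations. Check this conventional limit against your known lines, particularly the susceptible semi-dwarf, whose high reading shows that the chamber allowed expression in material like yours. Score the candidates on the same log scale, repeat any close calls, and send the results with the growing temperatures attached.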